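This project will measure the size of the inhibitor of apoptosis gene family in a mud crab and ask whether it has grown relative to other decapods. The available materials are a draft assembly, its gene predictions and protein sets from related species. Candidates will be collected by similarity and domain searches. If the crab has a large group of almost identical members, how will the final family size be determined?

**Basis.** Counts of almost identical members will remain provisional until the DNA repeated with them has been identified. In whiteleg shrimp, an integrated nimavirus of roughly 280 kb is present many times. Its genes include hormone and innexin look-alikes with intact reading frames, conserved domains and predicted introns, and these seem to enlarge the shrimp's family counts. The extent of the problem in other species and families is unsettled. Because a convincing gene model cannot reveal whether the surrounding DNA is viral, we will examine the crab loci in context.

**Finding the repeated unit.** Contigs bearing the similar copies will be aligned to each other along their full lengths. Every shared block will be examined from end to end by protein and profile searches. Adjacent genes alone will not suffice, as they too can look like host genes, and core viral proteins can be hard to recognise.

**Assigning copies.** Each gene will receive one of three assignments:

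- It is virus-borne if it lies among several genes of a large DNA virus, for example those for DNA polymerase, capsid and envelope proteins.
- It is a host copy if it lies in distinct, ordinary crab sequence.
- It is unresolved if its contig is too short to show the surroundings.

**Following up a viral block.** Our first attempt will be to recover the entire element by building a consensus from genomic BLASTN matches and extending it to both ends. Total matched length divided by consensus length will estimate the copies' worth of assembled sequence. We will state the identity cutoff used, noting that above 95% works for the recent insertions in shrimp. The estimate will be checked against the gene count, with each gene's position taking precedence, since viral regions may be unevenly represented.

**Output.** All three totals will be tabulated, and the host copies will supply the family size for comparison with other decapods.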